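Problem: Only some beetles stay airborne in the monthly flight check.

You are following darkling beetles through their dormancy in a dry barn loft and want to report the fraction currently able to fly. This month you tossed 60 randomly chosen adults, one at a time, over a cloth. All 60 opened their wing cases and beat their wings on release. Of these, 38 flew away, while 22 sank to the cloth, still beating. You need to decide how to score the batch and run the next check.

Most people would first divide the number that flew by the number tossed, and that is the right approach here.

Tossing misleads when dormant beetles make no attempt to fly. A capable beetle that falls with its wings folded looks just like an incapable one. For species that avoid wetness, the remedy is a wet earthen tile surrounded by water, which supplies a reason to take off. In your batch, however, every beetle beat its wings, including all those that came down. The toss is already prompting an attempt, so there is no need to replace it.

1. Score the 38 that flew away as able to fly.
2. Score the other 22 as having attempted flight without achieving it under the test conditions.
3. Report 38 out of 60, or about 63%, together with the date and air temperature.
4. Next month, draw another random sample from the loft. Handle the beetles gently to avoid damaging them.
5. Toss each one singly over the cloth, keeping the height, time of day and temperature as consistent as you can. Use the same definition of successful flight each time.
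6. Record both whether each beetle beats its wings and whether it flies away. The first entry confirms that the toss is still drawing a response, and the second gives your result.
7. Continue monthly until after arousal, always giving the number flying alongside the number tested.

Keep the conclusion to what you observed. A short flight says little about endurance, and a failed attempt does not identify its cause. If you want to know whether the 22 have reduced flight muscles, dissect some and compare them with fliers before making that claim. For the question you asked, this month's count can go into the record as it stands.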